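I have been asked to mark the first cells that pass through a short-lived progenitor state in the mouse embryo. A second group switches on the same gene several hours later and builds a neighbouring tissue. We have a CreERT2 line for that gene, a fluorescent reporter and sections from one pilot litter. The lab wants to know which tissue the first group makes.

Dosing early won't guarantee early cells. Tamoxifen acts for a day or more, and recombination probably also tracks how much Cre each group makes. With T, which starts weak, early doses label late mesoderm about three times more completely, while dosing a day before onset gives only sparse label. I'll stain both stages together for CreERT2 to see whether our driver rises too. Then I'll dose successive litters later and compare labelled fractions within each embryo. Whichever tissue loses label first comes from the first group. Marking it directly needs a driver the second group lacks.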